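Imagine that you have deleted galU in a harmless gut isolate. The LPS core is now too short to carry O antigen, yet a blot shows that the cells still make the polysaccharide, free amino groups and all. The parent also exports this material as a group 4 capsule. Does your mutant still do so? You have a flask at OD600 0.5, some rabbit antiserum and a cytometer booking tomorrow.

Reach for formalin before you wash anything. Spin once, gently, and shake the cells overnight at room temperature in PBS containing only 0.5% formalin, at 2 × 10^7 per milliliter. Wash and stain tomorrow.

Why? Stained alive, these cells may give a feeble, unreliable signal, probably because the capsule slips off. You might fear ruining the epitope, but polyclonal antibodies can still bind, and those reactive amino groups likely fasten the capsule down. We know this for just one polymer, so test several cultures both ways, with nonproducer and preimmune controls, looking for brighter, steadier specific staining.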